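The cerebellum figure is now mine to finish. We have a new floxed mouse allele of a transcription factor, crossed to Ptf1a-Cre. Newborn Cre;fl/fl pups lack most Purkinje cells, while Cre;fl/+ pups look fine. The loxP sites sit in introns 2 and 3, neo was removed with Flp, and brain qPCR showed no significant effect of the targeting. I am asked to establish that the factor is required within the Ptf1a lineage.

I should check Cre-negative fl/fl cerebella for protein and Purkinje cells before drafting anything. Despite the tidy design and qPCR, this allele could make almost no protein anywhere, and one wild-type copy would keep our controls healthy. I can't tell how likely that is without looking.

I'll count cells in stage-matched fl/+ and fl/fl pups, each with and without Cre. In embryos that still have the cells, I'll detect RNA and protein on alternate sections, after ruling out antibody binding to paralogs. If RNA persists without protein before any excision, the allele is suspect. I'll also look for null phenotypes outside the cerebellum and check a Cre-free heterozygote intercross for 25% homozygotes, turning to embryos if weanlings are missing.

Normal protein and anatomy without Cre would support our claim, with a reporter defining the lineage. Partial loss would limit the claim to the additional loss on a hypomorphic background. Equal loss would make this a figure about a constitutive hypomorph, with the site of action awaiting lineage-specific rescue or a redesigned allele.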